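An enzymologist would expect mutating a domain to be much like deleting it. Yet the enzyme DTX2 fails to modify its substrate tankyrase when its recognition domains are mutated, and succeeds when they are removed. The faulty domains possibly obstruct the rest.

Geneticists meet a similar surprise in a worm gene regulator, where one substitution locks it into repression and harms the animal more than losing the gene. Neither impaired part behaves like an absent one.

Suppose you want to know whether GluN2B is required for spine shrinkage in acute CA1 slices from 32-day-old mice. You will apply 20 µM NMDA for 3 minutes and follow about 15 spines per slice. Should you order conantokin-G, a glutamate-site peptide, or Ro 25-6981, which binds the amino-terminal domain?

Either drug leaves the receptor present, like those altered proteins, so its remaining abilities decide the result. Under Ro 25-6981, it passes less current but still binds agonist. Here that masks a requirement, because shrinkage is driven by agonist binding to GluN2B independently of ion flow. It survives Ro 25-6981 even at half the normal current, so order the competitive antagonist.

1. Preincubate for 40 minutes in 2 µM conantokin-G or vehicle, and maintain treatment throughout.
2. Record a 30-minute baseline, apply NMDA, and image for another hour.
3. Compare volumes at 50–60 minutes, with animals as replicates.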